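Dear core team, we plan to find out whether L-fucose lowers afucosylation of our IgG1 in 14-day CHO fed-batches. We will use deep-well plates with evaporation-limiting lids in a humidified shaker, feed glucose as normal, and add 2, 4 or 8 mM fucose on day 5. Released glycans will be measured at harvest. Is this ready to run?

Evaporation is the usual concern with plates, but your lids and humidity cover that. I would look instead at adding a little of one nutrient while supplying plenty of a similar one. Such additions can seem inert, possibly because they remain a tiny share of what cells encounter. Here, fucose on top of full glucose could leave the glycans unchanged, and you might discard a useful additive.

A sugar that fails as a bolus can work when it replaces part of the feed. Please add wells in which fucose replaces 8, 17, 33 and 67% of the glucose, by mass, at every sugar feed from day 4, with glucose-only controls. Follow residual glucose and titer, and lower the fraction if glucose runs out. Results differ between labs, and dose or timing could explain the benefit, so check in your line by also giving the same fucose amounts, on the same days, over full glucose.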